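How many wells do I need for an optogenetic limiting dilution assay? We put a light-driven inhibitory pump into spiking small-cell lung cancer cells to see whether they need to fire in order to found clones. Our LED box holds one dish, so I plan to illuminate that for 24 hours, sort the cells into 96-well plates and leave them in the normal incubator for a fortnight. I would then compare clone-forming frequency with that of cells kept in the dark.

Get an LED array for the plates before adding wells. Your inhibition ends when the light goes off, just as cloning begins. Cells held silent for a day can compensate and overshoot on release, so you might obtain more clones and mistakenly conclude that firing opposes growth.

Compare three conditions: darkness, illumination throughout the fortnight, and your single day of light followed by darkness. Treat the third as possible stimulation. Repeat them with pump-free cells and with non-excitable cells carrying the pump, to reveal heating, light damage and unrelated pump effects. Use patch clamp early and late to verify silencing, since pumps can lose effectiveness. If yours does, maintain 1 µM tetrodotoxin in the wells instead.

Rebound in these cancers is inferred from drug washout, so check whether it follows light too. Measure the activity marker phospho-CREB before illumination, during it and at several times afterwards. No particular rest period can be assumed sufficient.

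Choose your well numbers from a pilot. Fewer clones under verified, continuous inhibition, with unaffected controls, would show that firing promotes clone formation.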